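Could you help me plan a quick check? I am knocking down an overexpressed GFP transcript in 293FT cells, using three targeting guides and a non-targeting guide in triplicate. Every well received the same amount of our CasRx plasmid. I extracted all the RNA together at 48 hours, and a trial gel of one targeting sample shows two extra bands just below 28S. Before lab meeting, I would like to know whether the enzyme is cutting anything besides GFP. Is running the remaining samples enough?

Yes, electrophoresis will answer that. Ribosomal fragments become misleading when they are used to choose between different Cas13d orthologs, since some enzymes disturb many messages without breaking rRNA. All your wells contain CasRx, which is known to produce that pair of fragments, and you are asking only whether collateral cutting is occurring.

Load equal amounts of RNA from all twelve wells on a denaturing gel or an electrophoresis chip. Keep the non-targeting samples in the same run, and compare the region just below 28S. If you use a chip, inspect the traces themselves, because the integrity number can stay normal when the fragments are present. Measure GFP knockdown by RT-qPCR from the same extracts so that you know which guides were active.

If the two bands recur in targeting replicates and are missing from the controls, report guide-dependent collateral cleavage of rRNA. A smear in both groups would point toward degradation during handling. For any guide without the bands, simply report that no rRNA cleavage was detected. You do not need another transfection for this question.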